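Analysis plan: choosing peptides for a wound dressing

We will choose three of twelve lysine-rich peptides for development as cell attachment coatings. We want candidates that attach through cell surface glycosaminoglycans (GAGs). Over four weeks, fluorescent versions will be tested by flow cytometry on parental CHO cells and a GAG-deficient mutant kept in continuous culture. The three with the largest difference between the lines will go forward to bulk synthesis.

The ranking requires a mutant that lacks GAGs on every assay day. Even an early-passage stock can contain cells making heparan sulfate (HS), and these can dominate within weeks. This is known from one pgsB-618 stock, so we will check ours. Assuming a fraction f binds like the parent, the difference in means falls to (1 − f) times its true value. A good candidate tested late could keep only a tenth of its score and be discarded.

1. At every passage assayed, we will trypsinise both lines, allow an hour of recovery, and stain with an anti-HS antibody, including a viability dye and a secondary-only control.
2. We will inspect the live-cell histograms. A positive parent and a uniformly negative mutant qualify that run for ranking.
3. A positive subpopulation will halt the screen until we obtain a verified replacement or subclone. For subcloning, we will seed 0.5–1 cell per well, confirm single colonies microscopically, stain about twenty clones, and promptly freeze one negative and one positive.
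4. With clones, we will measure binding on ice and score all peptides as (positive clone median − its unstained median) − (negative clone median − its unstained median). Some binding should remain on the negative clone.
5. We will cross-check leading candidates by adding 0.3–3 µg heparin or 1–3 µg HS together with 0.24 nmol peptide per 100,000 cells. Strong binders should lose signal with either, but not with hyaluronan, which is unsulfated and also differs in size and backbone. Failed competition will not disqualify a weaker binder.

Scores will be reported as estimates of GAG dependence, since the mutation also removes chondroitin and dermatan sulfate, which the stain misses, and clones may differ otherwise. We will order bulk synthesis using only scores obtained against a control confirmed negative at that passage.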